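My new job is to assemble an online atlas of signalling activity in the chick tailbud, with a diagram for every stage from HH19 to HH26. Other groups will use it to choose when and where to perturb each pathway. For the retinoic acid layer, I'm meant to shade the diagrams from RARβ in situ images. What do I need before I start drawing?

I need a different set of images. RARβ is only faintly visible in the late chick tailbud, so my diagrams could steer people away from tissue that is actually responding to retinoic acid. The target gene Crabp2 is easy to see there, and blocking the pathway lowers its staining in most specimens.

I'll collect each stage, hybridise for Crabp2 and trace the stained domains. The key will name the probe and explain that the shading is qualitative, with no concentration scale. Making the Crabp2 probe goes first on my schedule.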